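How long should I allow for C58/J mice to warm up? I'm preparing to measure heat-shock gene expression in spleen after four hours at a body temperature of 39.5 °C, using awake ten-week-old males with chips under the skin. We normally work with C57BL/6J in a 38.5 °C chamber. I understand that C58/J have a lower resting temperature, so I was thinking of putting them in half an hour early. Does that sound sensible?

Turn the chamber down to 33.5 °C and measure a few C58/J mice there before heating your cohort. Males of that age reach 39.5 °C at this setting, roughly 5 °C below what your C57BL/6J mice require. They do start cooler, but at 38.5 °C they can climb beyond 40 °C, so a head start would only lengthen a potentially harmful exposure. It could also distort the heat-shock expression you want to measure.

Ask your vet to agree a temperature at which a mouse comes out. Use two or three C58/J with some C57BL/6J for comparison, and read the chips every ten minutes or so. Nudge the air upwards only if the C58/J mice stop rising before they reach the target band. Those readings will also give you the warm-up time you asked about.

Next, make sure each one stays at 39.5 ± 0.5 °C for a whole session, and put both air and body temperatures in your methods. Drop the early start, keep 38.5 °C for C57BL/6J, and heat C58/J at the setting your pilot supports.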